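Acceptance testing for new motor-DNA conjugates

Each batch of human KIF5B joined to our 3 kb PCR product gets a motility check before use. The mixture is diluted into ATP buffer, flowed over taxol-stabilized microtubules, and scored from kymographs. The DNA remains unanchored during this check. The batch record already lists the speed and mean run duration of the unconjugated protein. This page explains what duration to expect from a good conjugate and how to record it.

1. Expect runs roughly 35-50% longer than the unconjugated protein's. Demanding equality because drag is tiny could reject good batches. Slowly diffusing DNA likely lets detached motors reattach unseen, fusing neighboring runs. This range is provisional, so do not make it a pass limit.

2. Use dim illumination, long recordings and long filaments, sufficient for a doubled mean, or you will truncate the longest events.

3. Score DNA-positive and DNA-negative motors separately using a second fluorophore. Otherwise, the average depends on coupling efficiency.

4. Fit both with a shared minimum duration, and record both means and their bootstrapped ratio R. For short gaps and an unaltered off-rate, 1 − 1/R estimates the share of escapes rescued by cargo. Fused runs are still exponential, so histogram shape cannot reveal them.

5. Require normal speed and no microtubule binding by motor-free DNA. Then test higher salt, which should reduce R if reattachment is responsible.

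6. Give force-assay users the bare duration too. Their taut tethers expose detachments as rearward slips, so the conjugate value may be an inflated baseline.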